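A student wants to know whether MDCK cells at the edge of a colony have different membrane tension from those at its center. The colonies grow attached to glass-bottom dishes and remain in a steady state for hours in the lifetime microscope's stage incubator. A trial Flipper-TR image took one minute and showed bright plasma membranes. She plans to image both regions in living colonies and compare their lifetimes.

**1. When would live imaging miss a tension difference, and does that apply here?**

It can miss a response that fades before the cells can be imaged, as when suspended cells recover while settling after a brief squeeze. Staining alive and fixing with paraformaldehyde during the response can then preserve a lifetime difference, checked against an identically fixed osmotic control. These colonies, however, are already attached and remain steady on the stage for hours. A one-minute acquisition will capture their state, so she should image live as planned. Fixing would add uncertainty about how much signal was retained.

**2. How should she carry out the comparison?**

She should stain with 1 µM Flipper-TR for 40 minutes at 37 °C and let the dish equilibrate on the stage. Keeping medium, temperature and acquisition settings constant, she should alternate between edge and center fields, focusing at mid-cell height. She should select comparable membranes in both regions, such as cell-cell contacts, and collect enough photons for a stable fit.

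Next, she fits I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2), where each A is an amplitude and each τ a lifetime. For each cell she records the component contributing most photons, usually the longer, and examines the map for patches hidden by averaging. She repeats this in independent cultures. In a spare dish, imaging before and promptly after hypoosmotic swelling should confirm that lifetime rises with stretch.

**3. What could she conclude from a longer lifetime at the edge?**

It would be consistent with higher membrane tension there. The probe also responds to lipid composition, which could vary across a colony, so she should report the edge-minus-center lifetime difference with that qualification, treating independent cultures as her replicates.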